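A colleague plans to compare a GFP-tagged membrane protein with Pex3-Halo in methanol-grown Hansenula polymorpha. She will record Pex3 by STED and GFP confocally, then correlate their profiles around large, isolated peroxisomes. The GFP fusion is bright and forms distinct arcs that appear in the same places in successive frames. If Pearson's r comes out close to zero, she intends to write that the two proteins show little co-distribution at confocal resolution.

Her reading would be correct. A near-zero r is misleading when the data could not have shown a relationship in the first place. That concern arises with Atg30 in this yeast. Its HaloTag signal is faint and sparse in STED, and in glucose-grown cells even its GFP fusion is sometimes barely detectable, on peroxisomes too small for confocal imaging to resolve. Independent noise pushes a correlation towards zero, so a low value under those conditions does not show independence.

Her experiment has neither difficulty. The partner is bright and its arcs recur from frame to frame, so the profile reflects a real pattern. The peroxisomes are large enough for that pattern to be resolved, and they have no close neighbours to contribute signal. Neither faintness nor small size would account for the result.

She should fit her circles, smooth the profiles and report r for each organelle with its GFP intensity, as usual. Her sentence already specifies the resolution, and if the values are near zero she can use it as written.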